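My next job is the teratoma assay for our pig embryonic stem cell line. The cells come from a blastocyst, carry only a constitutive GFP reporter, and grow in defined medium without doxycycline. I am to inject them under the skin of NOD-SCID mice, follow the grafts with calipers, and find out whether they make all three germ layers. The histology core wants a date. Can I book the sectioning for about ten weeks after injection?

I should book the ten-week slot and let the grafts grow and mature in the ordinary way.

I would hesitate if these were pig iPSCs that needed doxycycline to stay undifferentiated. Tumors from such cells can start shrinking a few days after the drug is removed, even following seven weeks on it, although that knowledge is anecdotal and limited to one line. With those cells I would establish the tumors on doxycycline, measure every day after stopping, and collect within about a week if they got smaller.

My cells come straight from an embryo. They have no reprogramming transgenes to switch off and no doxycycline to lose, so there is no withdrawal to plan around. Cutting the assay short would only cost the tissue time to mature.

What I need is routine caliper and welfare checks, followed by histology and germ layer staining, with GFP to confirm that the tissue is donor-derived. I will keep the mice on plain water and harvest at ten weeks, or earlier for any animal that reaches a humane endpoint.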